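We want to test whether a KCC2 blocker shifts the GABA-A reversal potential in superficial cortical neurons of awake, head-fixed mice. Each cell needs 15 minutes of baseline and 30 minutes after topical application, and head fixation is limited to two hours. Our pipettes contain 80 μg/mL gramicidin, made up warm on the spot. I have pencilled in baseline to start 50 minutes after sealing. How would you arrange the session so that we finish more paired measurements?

Recover the time before baseline first. Your mixture should give usable access in roughly 10 minutes, and patches that miss 100 MΩ by then reportedly stay unusable. Each failure on your schedule wastes 40 minutes, almost a complete paired measurement.

Follow series resistance from sealing, and begin baseline as soon as it plateaus under 100 MΩ. If it is still higher at minute 10, change pipettes, even if it is creeping down. This limit comes from experience alone, so log every attempt and try longer waits if successes tend to arrive just before it.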